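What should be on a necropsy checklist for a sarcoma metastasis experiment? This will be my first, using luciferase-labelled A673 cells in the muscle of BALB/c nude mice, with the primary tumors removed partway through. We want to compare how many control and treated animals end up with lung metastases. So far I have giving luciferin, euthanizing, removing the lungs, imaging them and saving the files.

Put every lung into fixative after imaging, even if it is dark and looks perfect. Then have sections cut and stained with hematoxylin and eosin, and count positive mice from the slides. A673 spreads from muscle to the lungs in something like half of untreated BALB/c nudes, but the deposits are microscopic and imaging passes over them. Your saved files could show no difference between groups even with an effective treatment.

Labs don't all get the same result here, so try both readouts on ten or so untreated mice before the main experiment, using cells you have confirmed are luminescent. Ask for additional sections if a lung glows without visible tumor on its slides, or if the whole batch reads negative.

A reply asks, "That's a lot of cutting. Can I count on the slides to catch everything?"

No. Sections find metastases in this model that imaging and inspection both miss, but they sample only part of the lung, and their own miss rate isn't established. Use the same sampling scheme in both groups, and book the histology for every animal.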